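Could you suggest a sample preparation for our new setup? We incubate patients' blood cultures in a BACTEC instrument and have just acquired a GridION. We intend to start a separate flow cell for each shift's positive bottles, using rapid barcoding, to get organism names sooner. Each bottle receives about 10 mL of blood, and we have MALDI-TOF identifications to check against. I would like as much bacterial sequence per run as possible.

Extract the broth just as it comes out of the bottle. Whichever incubator you use, growth has usually made microbes the main source of DNA by the time it signals. If h is the human share of bases, removing all of it multiplies bacterial output by 1/(1−h), typically only about 1.6. Host depletion can also yield dirty DNA that quickly destroys pores, and your GridION uses the same flow cells as a MinION.

Process 1–1.5 mL with an inhibitor-removal kit such as QIAamp BiOstic Bacteremia, adding no preliminary spin, wash or selective lysis. When A260/230 falls below 2.2 or A260/280 below 1.8, purify with 1.8× AMPure XP beads and read it again. Omit anything that still fails, since it endangers the whole shift's pool. Barcode 200 ng per sample and filter out human reads during analysis.

Support for this approach comes from BACT/ALERT bottles at a single site, so try a few of yours first with negative controls. Follow pore survival, measure h, and check the names against MALDI-TOF. Revisit depletion only if human DNA is limiting coverage.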